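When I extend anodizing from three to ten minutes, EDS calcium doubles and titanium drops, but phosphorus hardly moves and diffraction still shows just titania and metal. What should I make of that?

Most likely the oxide is thickening and taking up calcium in an amorphous form, which diffraction misses. Titanium falls as the beam sees less metal and more coating. If you are anodizing with sparking, this is typical: phosphorus enters early, while later, hotter discharges favor calcium near the surface.

It isn't evidence of apatite, although a little crystalline material could escape detection. EDS also averages over depth, so the whole layer may not contain twice the calcium.

Run EDS line scans on polished cross sections from both times to separate thickness from enrichment, and try grazing-incidence diffraction for minor surface phases. Face-on Ca/P can read high on rough anodized coatings, so check it against the outermost 2 µm of those scans (0.5 µm for coatings around 1 µm thick). If you want apatite, hydrothermal treatment at around 200 to 250 °C for a few hours is a better bet than longer anodizing.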